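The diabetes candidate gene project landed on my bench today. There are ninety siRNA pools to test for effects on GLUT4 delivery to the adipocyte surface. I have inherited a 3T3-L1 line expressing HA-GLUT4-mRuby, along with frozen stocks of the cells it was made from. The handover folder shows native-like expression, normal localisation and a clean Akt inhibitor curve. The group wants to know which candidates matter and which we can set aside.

Setting genes aside is the risky part. Nothing in that folder tests sensitivity to depletion, and a reporter can largely miss what happens to endogenous GLUT4. Even native-level expression doubles the total transporter. I would rather screen parental cells, but if we need the reporter, I must qualify it.

1. I will transfect both differentiated lines in parallel against about ten regulators, including Rab10, Stx16, Trarg1, Stx6 and Vps45, and confirm similar depletion. I won't lean on Akt1/2, which can be silent, or Tbc1d4, which can unexpectedly lower the stimulated signal.

2. I will give 0, 0.5–1 and 100 nM insulin for 20 minutes in bicarbonate-buffered medium, since HEPES alone weakens sensitivity.

3. I will stain parental cells with LM048 live, cold and without glucose, then fix them. This antibody depends on conformation and binds nonspecifically after permeabilisation. Insulin should raise staining roughly fivefold, and GLUT4 siRNA should reduce it.

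4. I will stain surface HA in the reporter cells and surface transferrin receptor in both lines. I also need total GLUT4, because protein loss can vanish in a surface/total ratio.

5. For every line, cargo and dose, I will calculate response = knockdown signal / non-targeting signal. Across genes, I will fit reporter-line response = intercept + slope × parental response.

6. I will accept a slope near one with scatter that replicates can explain. If GLUT4 is flat while transferrin receptor is near one, the reporter is at fault. If both are flat, I will examine transfection and noise first. Rescaling cannot rescue poor agreement.

The evidence for this failure rests on one construct in one cell model, with the cause unresolved, so ours may pass. Either way, I will retest important negatives on endogenous GLUT4 in parental cells before anyone invokes redundancy or leftover protein.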